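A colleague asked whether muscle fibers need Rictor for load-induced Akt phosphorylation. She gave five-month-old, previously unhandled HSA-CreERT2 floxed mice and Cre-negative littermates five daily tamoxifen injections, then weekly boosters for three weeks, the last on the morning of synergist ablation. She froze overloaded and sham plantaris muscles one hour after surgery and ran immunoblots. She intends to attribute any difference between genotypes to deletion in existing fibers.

Blots like these reflect whichever cells expressed Cre while tamoxifen was present, together with their unrecombined neighbors. In resting adult muscle, HSA-CreERT2 acts in fibers. Attribution becomes doubtful when the drug overlaps days of overload, because satellite cell progeny then differentiate, turn on the actin promoter and may lose the gene as well. That concern rests on slim evidence, with mixed findings across labs, and anyone running a longer overload should check sorted myogenic cells for recombination.

Her muscles were frozen after one hour. Every dose was given to undisturbed animals, and an hour is far too short for satellite cells to produce differentiating progeny or contribute nuclei. The boosters therefore do not compromise specificity, and her reading is sound.

She should proceed with the ordinary analysis. That means confirming Rictor loss in sham muscle, allowing for residual protein from other cell types, and normalizing phosphorylated Akt to total Akt. She can then test the interaction between genotype and loading, with the mouse as the experimental unit. No new cohort is needed.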